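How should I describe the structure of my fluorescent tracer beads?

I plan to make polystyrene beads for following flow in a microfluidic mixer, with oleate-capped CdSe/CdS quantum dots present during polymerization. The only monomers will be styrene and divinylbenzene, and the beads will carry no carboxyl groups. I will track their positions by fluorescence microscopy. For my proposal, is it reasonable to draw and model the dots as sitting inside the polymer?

Yes, that is the right picture for your recipe.

You would need a different one for carboxylated, non-crosslinked polystyrene. In those beads, dots added during polymerization end up on or just below the surface, and dots introduced by solvent swelling gather at the surface. Coupling of small amines drops by roughly one-third and two-thirds respectively, although titration counts more acid. Anyone conjugating to such beads should measure the finished material by attaching a reporter, releasing it and reading it in solution.

Your formulation is what decides the matter. Divinylbenzene crosslinks the polystyrene, and you have no carboxyls. When dots are present during the polymerization of crosslinked, carboxyl-free beads, they collect in the core. You don't have to work out which feature of the recipe sends them there to use that fact. You also have no carboxyl coupling planned, so a capacity assay would add nothing.

Make and wash the beads as intended, draw the dots in the core with polymer around them, and model the tracers as internally labeled spheres.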